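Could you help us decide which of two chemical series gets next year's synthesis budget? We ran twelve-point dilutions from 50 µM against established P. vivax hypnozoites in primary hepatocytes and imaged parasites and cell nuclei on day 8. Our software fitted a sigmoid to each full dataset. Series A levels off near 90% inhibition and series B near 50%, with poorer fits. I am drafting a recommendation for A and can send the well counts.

Hypnozoites leave the count only when cleared, which apparently takes healthy host cells. Toxic doses can therefore bring counts back up and drag a fitted plateau down. Before rejecting B, plot parasites and nuclei against dose for both series, and mark where nuclei loss reaches 20%. Refit without points showing both toxicity and rebound, but keep them displayed. Then compare the series on reproducible inhibition at doses that spare nuclei. B's weakness may be real, so let those curves decide. If counts rise without host damage, check precipitation, dispensing and segmentation.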